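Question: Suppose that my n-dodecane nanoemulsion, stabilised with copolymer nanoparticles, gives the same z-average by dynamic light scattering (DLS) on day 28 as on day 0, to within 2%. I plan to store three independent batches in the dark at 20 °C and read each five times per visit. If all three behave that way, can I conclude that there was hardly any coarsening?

Best answer: Many would ask whether the agreement was a fluke, but three independent batches answer that. The weak point is the step from an unchanged summary to an unchanged population. Many distributions share one average, and repeating the measurement does nothing to tell them apart.

Your summary is the z-average, and in this system it can hold almost still over a month while DLS polydispersity roughly doubles and the droplets grow. Nobody has established why. You could therefore be understating the coarsening, although a flat reading doesn't always conceal growth.

So that result alone would not support your conclusion. Compare fresh and aged distributions by analytical centrifugation, which sorts droplets by size, and look especially for greater width, a coarse tail or a second population. If you have only DLS, treat a clear rise in polydispersity as evidence of broadening. With nothing but z-averages, report that they were unchanged within repeatability and that the extent of coarsening remains undetermined.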